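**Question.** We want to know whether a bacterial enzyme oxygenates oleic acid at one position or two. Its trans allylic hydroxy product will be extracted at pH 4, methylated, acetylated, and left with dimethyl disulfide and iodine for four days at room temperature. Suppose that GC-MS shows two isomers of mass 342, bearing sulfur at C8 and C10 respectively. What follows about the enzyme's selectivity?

**Model answer.** The variety is being measured after a reactive treatment, and any treatment that affects more groups than intended can create variety of its own. In DNA footprinting, for example, reagents aimed at guanine and adenine also cleave a modified thymine substitute, by an unknown route, adding bands that look like real guanine signals.

Here the additional target is the acetate adjoining the double bond. Treating each sulfur position as an original oxygen position could make a selective enzyme appear indiscriminate.

The result leaves selectivity between C8 and C10 undecided. A single allylic acetate mostly trades acetate for SMe at either end of its allylic unit, giving exactly this pair, while tris(methylthio) products remain minor even after four days. The free alcohol would mainly form the normal bis adduct, although acid hydrolysis would destroy that and leave mostly thioethers.

Hydrogenate a separate portion of the enzyme's product over Adams' catalyst before any hydrolysis. Acetylate, methylate, and read the alpha-cleavage ions. Conclude that there are two oxygenation sites only if this portion shows oxygen at both.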